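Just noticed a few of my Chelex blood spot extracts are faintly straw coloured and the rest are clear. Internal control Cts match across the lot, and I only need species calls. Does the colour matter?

No, the colour doesn't matter here, so go ahead with your species calls. A faint straw tint is common in Chelex extracts and is usually a little haem carried over from the spot. The concern would be PCR inhibition, and your matching internal control Cts show that there isn't any to speak of. There's no need to re-extract or clean them up, and diluting could cost you a low-density infection.

Just spin the tubes before use and pipette from the top as usual, since stray Chelex beads bind the magnesium that the PCR needs. If a future extract has a control Ct more than about two cycles late, rerun it neat and at 1 in 5, and extract a fresh punch with an extra wash if it still looks inhibited.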